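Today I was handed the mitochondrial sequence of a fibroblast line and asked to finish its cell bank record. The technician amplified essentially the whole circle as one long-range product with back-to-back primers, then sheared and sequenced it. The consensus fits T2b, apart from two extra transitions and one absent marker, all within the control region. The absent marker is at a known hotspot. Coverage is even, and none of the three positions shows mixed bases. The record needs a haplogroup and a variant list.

Three discrepancies close together make me ask whether that stretch could have a different source from the rest. That happens when regions are amplified in separate tubes and a template or product gets exchanged. In such an assembly I couldn't assume that the larger part was the correct part, and I would need fresh PCRs from the original DNA for both the discordant region and the remainder.

Here there was just one product. The control region and the coding genes were copied together and stayed together through shearing. There are no joins between reactions at which the donor could change, so amplifying two regions again would test for an accident that this workflow cannot produce.

The pattern also has an everyday explanation. The control region mutates quickly, and hotspots often revert, so one missing marker there hardly weakens the assignment.

I'll do my normal review of strand balance and local alignment, and make sure the primer sequences were trimmed. Provided the calls hold, I'll enter T2b, list two private transitions and a probable back mutation, and close the record.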